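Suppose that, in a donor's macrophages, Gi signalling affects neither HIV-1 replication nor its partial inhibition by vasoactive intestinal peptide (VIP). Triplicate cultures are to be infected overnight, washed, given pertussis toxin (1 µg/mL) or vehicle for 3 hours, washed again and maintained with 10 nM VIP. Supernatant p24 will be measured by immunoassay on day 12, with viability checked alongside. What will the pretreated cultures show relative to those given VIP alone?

My first thought is that, with Gi irrelevant, the p24 values should match. But if they differed despite good viability and a clean vehicle control, which step would I blame? Neither check tells me whether pertussis toxin does anything besides inactivate Gi.

It does. Its binding B-oligomer signals through surface receptors independently of the catalytic subunit, and suppresses HIV-1 in macrophages without killing them, affecting both CCR5-dependent entry and later viral expression. Roughly nanomolar concentrations suffice, and 1 µg/mL is about 10 nM, well above what Gi blockade normally needs.

Could the timing spare me? The first infection has already happened, and the exposure lasts only three hours. However, washing won't remove bound or internalised toxin, or reverse the signalling it started. Day 12 p24 reflects continued expression and several rounds of spread, so an early setback can carry through, although some recovery is possible.

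I therefore expect lower p24 in the pretreated cultures than with VIP alone, by an amount I can't predict, with viability preserved. That could be misread as Gi supporting replication or opposing VIP. I would add toxin-only and untreated cultures, and test B-oligomer or catalytically inactive toxin with and without VIP. Matching suppression would identify the Gi-independent effect.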